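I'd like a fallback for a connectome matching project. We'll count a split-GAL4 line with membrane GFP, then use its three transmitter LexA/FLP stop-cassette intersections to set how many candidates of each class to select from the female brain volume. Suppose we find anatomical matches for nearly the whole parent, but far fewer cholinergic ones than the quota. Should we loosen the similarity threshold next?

Best answer: Consider where the quota comes from. It is measured in one preparation and imposed on a population defined in another. If the first includes extra members, you inherit a shortfall that no search can properly fill.

Your cholinergic intersection might contain neurons that the parent's GFP never showed. Relaxing the threshold would then recruit unrelated cells into your circuit just to meet an inflated target.

Flip-out "subsets" can apparently extend far outside the counted parent, although this is thinly documented and unexplained. So first add up your three intersection counts. A total above the parent, beyond counting error, means overlap, outside cells or both. Look for soma clusters and tracts present only in the intersections, and check for leak by omitting FLP or one hemidriver. Whatever the sum, replace the quota with the number of GFP neurons positive for ChAT by in situ hybridisation in parent brains.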